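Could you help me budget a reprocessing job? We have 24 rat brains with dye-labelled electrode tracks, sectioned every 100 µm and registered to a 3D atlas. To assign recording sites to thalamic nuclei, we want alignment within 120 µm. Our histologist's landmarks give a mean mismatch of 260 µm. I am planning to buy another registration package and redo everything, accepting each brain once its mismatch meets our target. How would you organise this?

Hold off on the purchase until you know whose error you are measuring. The mismatch includes your histologist's placement error, which can exceed an algorithm's severalfold. If so, even perfect software would fail your acceptance test. Evidence for that ratio is thin, so measure your own. A second marking session won't do, as she may repeat her wrong choices.

1. Ask her for about 20 landmarks spread through the atlas, including the thalamus.
2. Generate virtual sections from the atlas every 100 µm at your typical oblique angle, omitting partial ones at the ends.
3. Give each a random rotation and shift, starting with limits of 2.5° and 10 pixels and adjusting to match your slides. Add nonrigid warps from your existing registrations and change the contrast. Save everything, as this defines the true section-to-atlas mapping G.
4. Find each landmark a's true position s on the nearest section. Verify that G(s) falls within 50 µm of a.
5. Obtain the estimated mapping T with your current settings, making the software search for the angle and planes as usual.
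6. Have her mark the unregistered virtual stack and several real brains. She must choose the sections and see no transforms or results. Call her marks h.
7. Calculate annotator error |G(h) − a|, algorithm error |T(s) − G(s)| and combined error |T(h) − a| in 3D, multiplying by voxel size. Plot all three beside each real brain's combined error.

If her error resembles the real mismatch, her marks probably cannot verify 120 µm with any package, and you would need independent fiducials. If the real mismatch is much greater, examine overlays for bad alignment or ambiguous anatomy. Don't subtract her error from it, because the difference is noisy and the conditions differ.

Simulated algorithm error above 120 µm is a good reason to try other software. A lower value is encouraging but optimistic, since virtual sections have atlas anatomy, no tears and warps your method can represent.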